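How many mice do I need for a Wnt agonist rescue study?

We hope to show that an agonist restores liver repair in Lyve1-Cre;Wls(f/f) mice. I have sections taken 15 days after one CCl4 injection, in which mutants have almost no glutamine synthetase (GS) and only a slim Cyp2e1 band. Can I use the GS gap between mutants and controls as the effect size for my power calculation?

Your Lyve1-Cre driver removed Wls long before the injection. Such mice have little GS without any CCl4, and they can escape detectable injury despite their remaining Cyp2e1. Your gap may simply be the baseline difference, so an agonist could close it without repairing anything.

Check any stored day 2 serum for ALT/AST, and compare your sections with vehicle-treated mutants. The slim band cannot tell you what happened, since other zonation mutants suffer reduced or unchanged injury. Evidence for complete protection is also limited, so include an earlier bleed if you retest this line.

Get your effect size and variance from a new pilot in Cdh5-CreERT2;Wls(f/f) mice. Administer CCl4 while zonation is still normal, then tamoxifen daily for three days. Handle Cre-only controls the same way, and keep groups of both genotypes without CCl4. Require comparable day 2 enzyme rises, with supporting histology on days 3–5. Then measure GS, Cyp2e1 and E-cadherin around days 5, 7 and 15. In the rescue study, give uninjured mutants the agonist too, to reveal its effect on zonation alone.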